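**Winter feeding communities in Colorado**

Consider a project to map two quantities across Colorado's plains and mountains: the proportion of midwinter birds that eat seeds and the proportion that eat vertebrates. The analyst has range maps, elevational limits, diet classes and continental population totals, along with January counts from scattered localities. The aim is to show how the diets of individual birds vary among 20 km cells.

Most cells have no local abundance data, so any weights assigned to them will be rough. For most winter bird trait metrics, equal species weights outperform any single rough weighting. They typically explain about a third of the observed variation, against less than a tenth for population divided by range area. Vertebrate eaters are an exception, for which count-based weights do much better.

1. Trim ranges to each species' elevational limits. This is practicable, although it has not been shown to beat untrimmed ranges. Compare both richness and species lists with surveys, since totals can agree while lists overlap by only about half.

2. For each cell, divide the number of species in each diet class by the number present.

3. Set aside some count localities. Build weighted maps from population over range area and from mean counts at the remaining localities. Each proportion is the class's summed weight divided by the total weight.

4. At the withheld localities, calculate proportions of individuals from unrounded, effort-corrected counts, adjusted for detection where possible. Use identical species sets throughout.

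5. Regress mapped on observed proportions for each diet. Examine R² and slope. The ideal slope is one, but all these methods average under half that.

6. Check whether abundance differs by diet, without letting this replace the regression, because the screen can miss helpful weights. Weighting only the metrics that improve is the first thing to try, though that rule's value remains unconfirmed.

Why should discarding abundance information so often help? Local winter abundance rarely differs detectably among diet classes, so the likely answer is that equal weights add little bias while rough weights add error. Uneven detection and counts rounded upward could, however, conceal real differences and make equal weights look too good.

Begin with equal weights for seed eaters, and expect to use count weights for vertebrate eaters. Confirm each choice at the withheld localities, and organize local counts for any proportion that neither approach captures.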